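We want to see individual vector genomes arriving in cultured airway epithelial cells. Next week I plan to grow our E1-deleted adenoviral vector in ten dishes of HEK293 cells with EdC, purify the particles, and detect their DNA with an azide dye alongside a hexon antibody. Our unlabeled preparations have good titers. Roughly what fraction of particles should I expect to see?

Probably almost none. HEK293 cells replicate the vector but do not usefully label its DNA with EdC. Instead, add 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection until harvest. Stain fixed samples with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Its intercalation accelerates detection where ordinary tetrazine dyes fail. Before committing ten dishes, check on a HEK293 coverslip that signal coincides with viral DNA-binding protein. Then measure the fraction of hexon spots that are probe-positive, setting the threshold with identically stained unlabeled particles.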